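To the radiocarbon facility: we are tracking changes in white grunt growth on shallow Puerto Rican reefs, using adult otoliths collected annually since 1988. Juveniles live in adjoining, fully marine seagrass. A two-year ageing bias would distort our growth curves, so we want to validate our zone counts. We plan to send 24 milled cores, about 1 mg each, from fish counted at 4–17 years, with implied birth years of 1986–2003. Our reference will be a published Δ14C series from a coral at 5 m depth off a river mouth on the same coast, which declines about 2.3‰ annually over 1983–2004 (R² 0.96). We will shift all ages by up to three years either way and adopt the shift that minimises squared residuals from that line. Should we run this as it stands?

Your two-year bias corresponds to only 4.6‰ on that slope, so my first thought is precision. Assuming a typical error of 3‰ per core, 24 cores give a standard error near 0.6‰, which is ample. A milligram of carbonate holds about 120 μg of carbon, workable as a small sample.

Precision helps only if the fitted shift really measures ageing error. On a straight line, moving every birth date is the same as adding a constant to every Δ14C value. If the coral ran 4.6‰ above what your juveniles recorded, you would subtract two years from correct counts, and if it ran that far below, you would add two. Neither the high R² nor more cores would expose this. One colony off a river mouth need not match fish in marine seagrass, and I cannot tell from its location how large any difference is, or which way it runs.

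You therefore need otolith carbonate whose date does not depend on the counts, and your archive holds it. The outermost growth of each otolith formed shortly before a known capture date, on shallow reefs adjoining the nursery.

I would not run the plan as it stands. First mill about 25 edges from young, fast-growing adults, dating each to the midpoint of its formation. Spread them from 1988 to about 2007, since shifting your latest birth year reaches 2006, two years beyond the coral. Compare their level and slope with the coral's, then fit your 24 cores against the otolith line, carrying its uncertainty into the result. The coral may prove suitable, but your present design cannot show that.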